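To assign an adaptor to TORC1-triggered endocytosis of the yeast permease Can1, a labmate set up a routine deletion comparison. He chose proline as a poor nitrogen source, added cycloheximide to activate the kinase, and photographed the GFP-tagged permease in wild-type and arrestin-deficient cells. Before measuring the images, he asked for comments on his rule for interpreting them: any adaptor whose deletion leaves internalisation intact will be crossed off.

That rule risks discarding the right answer. In proline-grown cells, cycloheximide can bring Can1 inside without either Art1 or Bul1/2. The route is unexplained and thinly documented, so running the triple mutant on both proline and ammonium is a useful check.

He should base the assignment on cultures whose sole nitrogen source is 10 mM ammonium sulfate, buffered to pH 6.1. Cycloheximide still increases TORC1 activity there, and in Σ1278b the response requires Bul1/2. Arginine, lysine and histidine must be absent, with auxotrophies complemented genetically, because substrate transport can bring Art1 into play.

He should stop galactose-driven expression with 3% glucose, wait an hour, and apply 50 µg/mL cycloheximide for three hours. An adaptor is implicated when its deletion prevents the fall in mean membrane fluorescence divided by mean internal fluorescence, relative to untreated cells.

Cultures that have to start on proline need ammonium as the trigger and a ypt6Δ background to block recycling. In another strain background, he should pilot both media and report each separately.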